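In unfixed Arabidopsis Col-0 leaf hairs (trichomes) released with glass beads in chelating buffer, Toluidine Blue O stains most vortexed trichomes pink-purple within 5 minutes, but leaves most gently stirred ones clear or faint. After an hour, both kinds are pink-purple. This colour indicates acidic pectin, so a short stain makes stirred trichomes seem to lack pectin that they do contain.

The cause isn't established. Vortexing may injure the cells and let dye in faster. Alternatively, the longer time that stirred trichomes spend in chelator may remove or alter some of their pectin.

For trichomes released by stirring at 300 rpm for 60 to 90 minutes in total, stain for at least an hour. Mix 20 µL of suspension with 20 µL of dye solution and incubate in the dark. A conventional starting choice is 0.02% (w/v) aqueous dye before mixing, at room temperature. Under brightfield, expect pink-purple trichomes. Whether an hour stains every trichome, or a shorter time would do, isn't established. Release and stain all samples that you intend to compare in the same way.

The delay occurs both with and without density gradient purification. Five minutes is enough to colour most Col-0 trichomes vortexed three times for 30 seconds. Ruthenium Red, Aniline Blue, Calcofluor White and Sudan Black B show no visible difference between the release methods and need no extra time after stirring. Ruthenium Red also stains pectin, so it offers an independent check, although uniform staining does not exclude partial loss.

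Whether the delay occurs in wall or cuticle mutants, other accessions, plant ages or species, or after other gentle or prolonged releases isn't established. In these cases, split one preparation of each type and stain the halves for 5 and 60 minutes. Score about 50 trichomes per half, including pale ones, and compare the pink-purple fractions.

1. If both fractions are high and similar in every type, keep the 5-minute stain.
2. If any type needs 60 minutes to reach a high fraction, use the longer stain for all samples.
3. If both halves remain mostly pale, try 120 minutes and stain another portion with Ruthenium Red. Include vortexed Col-0 trichomes to confirm that both dyes work. Pink-purple or red in the trichome itself, rather than in attached clumps, indicates pectin. If the control stains and your sample stays pale with both dyes, measure pectin chemically before concluding that it is missing.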